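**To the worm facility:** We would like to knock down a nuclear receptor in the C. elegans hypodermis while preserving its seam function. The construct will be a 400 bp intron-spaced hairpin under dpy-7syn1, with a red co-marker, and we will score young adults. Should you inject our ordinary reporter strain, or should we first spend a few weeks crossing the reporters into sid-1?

**Reply:** The choice turns on whether something made in one tissue will act in the tissue touching it. Where transport machinery exists, people tend to count on delivery, although the effect can remain local. Your source is the hypodermis and the presumed recipient is the seam. Predicting heavy seam knockdown could be badly wrong, and would cost you weeks of crosses.

With this design, a GFP hairpin can strongly silence the hypodermis while scm::GFP stays bright, with no reported need for a transport mutant. The driver concerned appears to be dpy-7syn1. Keep it, because native dpy-7 has some activity in dividing seam cells. The sparing is unexplained, the evidence is qualitative, and results elsewhere are mixed: neuronal hairpins can reach the seam.

We suggest injecting the ordinary strain, and also making a GFP hairpin control at the same dose in animals with reporters in both tissues. Image young adult carriers at exposures set for each tissue on non-carrier siblings. Expect a bright seam. Only if it dims should you retest in sid-1, where recovery would indicate transport and continued silencing would suggest promoter leakage.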